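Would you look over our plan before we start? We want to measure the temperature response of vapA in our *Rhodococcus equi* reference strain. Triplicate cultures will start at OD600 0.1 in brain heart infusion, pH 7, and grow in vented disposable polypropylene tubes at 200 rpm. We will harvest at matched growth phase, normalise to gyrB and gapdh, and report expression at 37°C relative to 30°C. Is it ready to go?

Your ratio assumes that a bought-in item does nothing beyond its advertised job. A product description leaves many properties uncontrolled, and whatever a particular batch adds is easily attributed to the sample. People analysing sugar chains can overcount fucose this way: the enzyme they buy to remove it probably carries a trace of a second enzyme, so chains with no fucose respond as well.

In your plan that item is the tube, and its extra activity would land in your denominator. Some plastic tubes give about 70 times as much vapA mRNA as glass at 30°C. You could report a threefold response when the true one exceeds two hundredfold, with triplicates in close agreement. Here the surface seems responsible, though the mechanism is unknown, and washing doesn't reliably help. Lots of the same product also differ, so a trusted brand is no assurance.

Make one change before starting: grow everything in glass, including the overnight starters. Use 3 ml per loosely capped 16 mm tube at both temperatures, and expect low but measurable transcript at 30°C. Plastic is fine for a quick harvest spin. If you must culture in it, compare several tubes per lot with glass at 30°C, at equal fill and shaking, and keep only lots that agree within replicate variation.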